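Laboratory stocks carry deficiencies and spare activities unrelated to the reasons for their adoption. When these go unchecked, their effects are attributed to the subject of the experiment.

Reference strains of Bacillus illustrate deficiency. Some yield none of their species' characteristic fatty peptides, despite having the genes, and so misrepresent their relatives. A faulty activating enzyme explains one strain, while the others remain unexplained.

E. coli K-12 illustrates spare activity. Used to couple foreign sugars to vaccine proteins, it can leave most of the protein bare, because remnants of its own surface-sugar pathway interfere, possibly by diverting building blocks. In both examples, a second background exposes the first one's contribution.

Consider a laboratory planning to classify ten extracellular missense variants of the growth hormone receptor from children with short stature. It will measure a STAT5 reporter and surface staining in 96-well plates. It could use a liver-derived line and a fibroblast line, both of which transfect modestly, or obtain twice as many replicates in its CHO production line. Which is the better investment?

The second option entrusts every verdict to one specialised stock, and replication merely repeats its bias. The CHO cells occupy the position of the bacterial strains, but the error may be reversed. Limited evidence shows that another production line, HEK293 EBNA, can give a defective BMPR2 receptor normal signalling and surface expression, possibly through superior folding. Similar false reassurance from CHO is plausible, though unproven.

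The laboratory should choose the first option, which includes a disease-relevant host. Each line needs wild type, empty vector, benign and binding-defective controls, and ideally a mild folding mutant. Running that mutant in CHO too would test the suspicion, since a host that passes it cannot support normal calls. Variants should be classed as normal only after passing in both non-production lines.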